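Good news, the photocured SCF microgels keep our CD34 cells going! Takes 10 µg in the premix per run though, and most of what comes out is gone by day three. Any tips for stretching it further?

My best bet is to tether the SCF to the gel, but first check how much survives curing. It naturally works as a membrane-bound ligand, and immobilising it cuts both washout and uptake by cells. The catch is that your CD34 cells must touch the microgels or sit inside them.

I'd work in this order:

1. Find where the 10 µg goes. Run an ELISA on the premix, washes and cell-free release medium from one batch. Microgels can lose much of their load within minutes, so if the washes are rich in SCF, tethering should pay off well.

2. If total recovery is low, suspect adsorption or the cure. Radicals can damage or trap most of a dilute protein, so your cells may be living on a small fraction. Assay SCF illuminated with and without initiator. If initiator cuts the signal, cure and wash blank microgels, then soak them in SCF, starting near 2 µg/mL for 24 hours. To limit adsorption, add 0.1% albumin, use low-bind tubes and minimise dead volume.

3. Attach the tether. React carrier-free SCF with acrylate-PEG-NHS, starting at a 5 to 15-fold molar excess, in amine-free buffer at pH 8 for two hours at room temperature. Quench, add the albumin, desalt and mix into your premix. This still exposes SCF to radicals, so use the shortest exposure that gels reliably, ideally with about 0.05 to 0.1% LAP at 405 nm. Heavy modification costs activity, so compare the conjugate with native SCF on TF-1 or M-07e cells.

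4. Titrate down. Try 1, 3 and 10 µg per run alongside your current gels and soluble SCF at 50 to 100 ng/mL, keeping other cytokines constant. Compare absolute viable CD34-positive counts at day seven, plus colony formation, since total expansion can hide differentiation.

If the cells need soluble SCF, soaking alone won't slow release. Try incorporating methacrylated heparin, though SCF is acidic and binds anionic gels only modestly, so test a small batch first. The easiest fallback is a lower load with soluble top-ups every two or three days.

Before changing any chemistry, try half and a quarter of your usual microgel dose per well. The early burst may be well above what the cells need, in which case each run could already supply two to four times as many cultures.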